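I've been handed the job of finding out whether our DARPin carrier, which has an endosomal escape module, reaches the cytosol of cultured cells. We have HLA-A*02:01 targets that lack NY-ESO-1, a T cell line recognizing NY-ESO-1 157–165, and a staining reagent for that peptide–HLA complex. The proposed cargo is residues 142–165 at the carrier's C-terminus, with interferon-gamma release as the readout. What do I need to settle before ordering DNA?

I need to know whether the T cells could respond without anything reaching the cytosol. Stopping at 165 looks efficient because it saves the cell a cut. But pp65 480–503 on an IgG heavy chain has the same arrangement, with a native flank before the epitope and nothing after it, and it loads HLA-A*02:01 from outside. Extending it to 516 eliminates that background. The loading species might be whole fusion or a clipped piece, and the extension works regardless.

That knowledge covers pp65 on an IgG, so my DARPin needs its own check. My main decision is to start with 142–178, giving 13 native residues after the epitope. I won't try just three or four, since pp65 needs about seven to be displayed and does best with 13–16. I'll also leave the upstream 15 in place, since minimal pp65 attached directly to a linker isn't presented.

First I'll put 4 µM fusion, empty DARPin or free 157–165 on separate samples of our targets, leave them at 4 °C for 3 hours, and stain for peptide–HLA without letting them warm up.

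If the free peptide doesn't stain, I have an assay problem to solve before reading anything else. If the fusion stains more than empty DARPin, it is loading externally, and I'll alter the tail and retest. That result wouldn't tell me which molecular form was loading.

If the cold test is clean, I still have work to do, because T cells can respond to amounts the stain misses. I'll compare the fusion with a matching escape-deficient version at 37 °C, using our intended dose and the interferon-gamma assay. Responses to both send me back to redesign. No response to either sends me to look at delivery and processing. A response to the escape-competent version alone means I keep it.

I'll order 142–178 on both carriers, plus the empty DARPin.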